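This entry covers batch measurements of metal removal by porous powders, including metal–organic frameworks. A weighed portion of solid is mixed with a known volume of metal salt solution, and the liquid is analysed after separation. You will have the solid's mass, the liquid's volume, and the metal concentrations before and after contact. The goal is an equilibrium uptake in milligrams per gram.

1. Sample at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, then at 6 and 24 hours. A transforming solid can release metal it has already bound, so even reproducible early readings with surplus sorbent may be too high.
2. Filter immediately, because continued contact changes the concentration.
3. Plot concentration against time. A trough followed by a climb larger than replicate scatter reveals release.
4. Once several consecutive late points agree, multiply their drop from the starting concentration by the volume and divide by the initial sorbent mass. List any peak separately, since it is temporary.
5. Avoid pseudo-second-order fits if uptake falls, because that model can only rise.
6. Compare diffraction patterns before and after contact, since the plateau may belong to a new phase. Weigh and digest the residue to account for both the captured metal and the framework metal.

For ZIF-8 in copper chloride, final uptake may lie around 20–25% under the 30-minute figure. Experience elsewhere is inconsistent, so establish the curve for each sorbent, dose, salt and pH.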